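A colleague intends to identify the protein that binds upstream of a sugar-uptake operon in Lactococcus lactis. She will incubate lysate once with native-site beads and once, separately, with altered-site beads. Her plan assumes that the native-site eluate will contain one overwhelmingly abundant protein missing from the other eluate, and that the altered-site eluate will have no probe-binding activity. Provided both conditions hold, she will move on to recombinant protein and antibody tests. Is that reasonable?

The plan is sound. Subtracting a control becomes risky when the binder leaks onto the altered site, and choosing a candidate becomes hard when background leaves no front-runner. Either would justify trying a second round with each unbound fraction on fresh beads of the other kind. Her conditions exclude both, since she requires an inactive control and a single outstanding protein. She should check that the recombinant protein shifts the probe, that only the native site competes efficiently, and that an antibody supershifts the lysate's complex. I recommend proceeding as written.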